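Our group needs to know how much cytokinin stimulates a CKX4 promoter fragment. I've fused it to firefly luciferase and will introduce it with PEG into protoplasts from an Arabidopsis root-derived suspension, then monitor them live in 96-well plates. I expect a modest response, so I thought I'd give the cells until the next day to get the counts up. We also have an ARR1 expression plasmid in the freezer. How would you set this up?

Those extra counts would be background, which a modest response can least afford. Fold induction is 1 + S/B, so as background B climbs overnight, the hormone's contribution S can become almost invisible, even while chromosomal targets respond normally.

Start instead with a 6-hour rest at about 25°C after a morning transfection. Split the cells into four or more wells per condition, supply 200 µM D-luciferin, and collect readings at 5-minute intervals for an hour. Then give 1 µM trans-zeatin or vehicle and keep recording for up to 10 hours. Provided the pairs agreed beforehand, integrate the traces after dosing and report treated over mock as well as treated minus mock.

Use ARR1, a type-B response regulator, as your positive control, though it may also raise basal light. Match DNA totals with empty vector.

Your fragment may need 8 hours, and the timing hasn't been established across cultures. Pilot rests of 4, 6 and 8 hours against overnight, and pick the one where the hormone effect stands furthest above replicate variation.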